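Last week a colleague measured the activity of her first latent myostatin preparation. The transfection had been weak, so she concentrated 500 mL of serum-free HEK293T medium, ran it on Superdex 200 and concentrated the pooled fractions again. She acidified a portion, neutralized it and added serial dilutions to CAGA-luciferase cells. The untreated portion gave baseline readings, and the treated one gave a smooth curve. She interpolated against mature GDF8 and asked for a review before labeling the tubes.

The tubes should wait, because her number describes all the SMAD2/3 activity in the pool. Medium from cells given no myostatin construct can also signal after purification and acid treatment. Latent TGFβ might explain this, although the evidence is sparse and pH artifacts remain possible. A latent contaminant would share both her quiet baseline and her smooth curve. Most of her signal may well be myostatin, but weak expression makes checking more important.

The most valuable addition is a parallel set of wells containing 100 nM GASP1, which selectively inhibits GDF8 and GDF11. Follistatin or a receptor kinase inhibitor would block too broadly. She also needs 500 mL of empty-vector medium carried through the same column, fractions and concentration steps.

She should bring preparation, mock and plain buffer to pH 2.5 for an hour and neutralize them, setting aside some of each untreated. All go on the plate at non-saturating dilutions, with and without GASP1, along with a comparable dose of mature GDF8 to show that blockade is complete.

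Subtracting raw light units would mislead because the curve bends. She should interpolate both wells of each pair, take the blocked concentration from the unblocked one, and multiply by the dilution factor. That treats the activities as additive, so different dilutions must agree and a known spike into activated mock must be recovered.

Whatever survives GASP1 should roughly equal the activated mock. If the mock signals and buffer does not, the medium is the likely source. If that background makes up most of the response, another purification step comes first.

For independent support, she should transfect reporter cells with the tolloid protease TLL2 and add latent complex the next day, controlling with mock, GASP1 and cells without TLL2. This avoids acid, though it may activate a different fraction.

The label should read "GASP1-sensitive activity, mature GDF8 equivalents." It should not claim a released mass, as active myostatin may remain attached to its prodomain.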